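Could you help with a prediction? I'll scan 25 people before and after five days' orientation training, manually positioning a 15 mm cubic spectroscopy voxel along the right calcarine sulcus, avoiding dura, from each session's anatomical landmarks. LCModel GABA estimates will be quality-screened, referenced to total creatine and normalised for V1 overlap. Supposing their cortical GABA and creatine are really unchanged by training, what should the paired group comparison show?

The tissue in this voxel experiences each visit in much the same way: the participant settles, lies through anatomical imaging and shimming, and is then measured over several minutes. Drowsiness or visual stimulation could shift GABA modestly, but this would matter only if it differed consistently between visits. Under the stated assumption of unchanged GABA and creatine, no such biological difference remains.

Manual repositioning means that slightly different cells are sampled. A shift of 2 mm along one axis replaces about 13% of the cube, but mostly with similar neighbouring tissue, and creatine referencing largely removes differences in cerebrospinal fluid content. Dividing by V1 overlap can add scatter of its own. A group bias, however, would require placement or overlap to shift in the same direction across participants, which landmark-based positioning gives little reason to expect.

The 3.4 mL voxel also yields a weak GABA signal. Fitting noise will widen the paired differences, but identical screening at both visits should not give them a direction.

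The comparison should therefore show a mean change near zero and no significant training effect, apart from the usual 5% false-positive chance. If individual differences scatter by roughly 15–20%, the 95% confidence interval would extend roughly 6–8% either side of the observed mean.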